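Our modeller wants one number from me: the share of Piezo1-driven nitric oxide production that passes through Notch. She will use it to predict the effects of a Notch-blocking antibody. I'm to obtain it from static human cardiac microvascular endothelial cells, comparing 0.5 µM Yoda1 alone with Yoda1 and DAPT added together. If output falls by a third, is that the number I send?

Her predictions would inherit everything DAPT does, and under these conditions it also takes roughly 30% off the calcium response. That estimate rests on little evidence, and whether such a drop would lower nitric oxide output is unsettled. Still, I could be handing her a Notch branch that doesn't exist. Subtracting 30% from my third won't help, because the signals needn't scale together.

I'll add a 5 µM GI254023X arm, since inhibiting ADAM10 this way suppresses Notch1 cleavage in these cells without a detectable calcium change. Most importantly, I'll run fura-2 recordings under my exact assay conditions, comparing baseline-subtracted 340/380 areas for each drug and vehicle, with and without Yoda1. A cleaved Notch1 blot will confirm the block. Because both proteases have other targets, I'd also try NOTCH1 knockdown and check calcium there too.

If calcium falls with DAPT, I'll support the branch only when a calcium-sparing blocker also reduces output. If DAPT is the only thing that works, I'll tell her the share is undetermined and send no number.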